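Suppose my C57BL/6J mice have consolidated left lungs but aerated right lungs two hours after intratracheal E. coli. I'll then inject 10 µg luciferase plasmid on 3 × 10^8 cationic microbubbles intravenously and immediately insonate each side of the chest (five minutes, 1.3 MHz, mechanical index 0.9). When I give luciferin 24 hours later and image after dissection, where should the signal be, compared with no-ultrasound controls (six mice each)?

Let's ride along with a bubble. Within seconds of injection, we reach the capillaries of either lung, carrying plasmid partly shielded from nucleases. On the right, air reflects the ultrasound at the pleural surface, so we feel very little. On the left, fluid has replaced air and the sound reaches us. At a mechanical index of 0.9, we oscillate and collapse, permeabilizing nearby endothelium. Hypoxic vasoconstriction may reduce our supply, but inflamed lung stays perfused, and five minutes allows repeated passes.

Could we transfect other organs instead? Many bubbles end up in the liver and spleen, but without cavitation their plasmid is mostly engulfed and degraded. That background should be small, and the no-ultrasound mice share it. Heart or upper liver lying within the beam could take up somewhat more.

Over the following hours, resealed cells make luciferase, which should be readily detectable at 24 hours. After dissection their ATP runs down, so we image promptly.

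We should see signal mainly in the consolidated left lung, clearly above the no-ultrasound controls. The aerated right lung should stay near control levels despite being insonated, as should organs outside the beam.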